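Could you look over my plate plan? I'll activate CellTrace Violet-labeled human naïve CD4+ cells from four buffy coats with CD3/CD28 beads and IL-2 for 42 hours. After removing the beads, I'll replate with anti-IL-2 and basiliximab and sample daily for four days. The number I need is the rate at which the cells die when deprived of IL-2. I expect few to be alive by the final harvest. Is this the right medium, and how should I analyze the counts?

Yes, use the two blockers alone. You are measuring death under IL-2 deprivation, and that is the condition they provide.

Cell loss under blockade becomes a problem when someone needs late division estimates and has too few survivors to make them. For that purpose, adding 31.6 U/mL IL-2 with the blockers improves survival without detectably extending division. In your experiment, it would prevent some of the very deaths you want to count.

Wash twice after removing the beads to clear the activation IL-2. Replate with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab, and take a baseline count. At each harvest, use a viability stain and counting beads to get absolute live numbers in every generation.

Raw totals mix division with death, so divide the count in generation i by 2^i and add the results. Plot this cohort total as a fraction of baseline for each donor, and estimate the death rate from its decline.

Seed extra wells for the final harvest if you want a more precise last point, and go ahead with blockade alone.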